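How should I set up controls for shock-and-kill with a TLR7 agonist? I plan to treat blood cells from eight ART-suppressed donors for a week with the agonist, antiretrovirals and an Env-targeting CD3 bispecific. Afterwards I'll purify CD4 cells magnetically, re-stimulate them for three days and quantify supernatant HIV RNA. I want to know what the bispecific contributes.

Whatever you use as a matched control will have had a week of stimulation before measurement begins. A background condition with its own activity can take a bite out of the effect you calculate. RNA biochemists face this when using intronless messages as blanks for proteins deposited during splicing. The proteins bind the blanks a little too, making true targets seem less enriched.

For you, the suspect is the agonist. PKC agonists alone can reduce re-stimulated HIV RNA in some donors, which may obscure a bispecific's benefit. The mechanism isn't known, and your TLR7 compound needs its own check, but a similar drop could make success look like failure.

Split every donor's cells into replicate cultures of vehicle (V), agonist (A), agonist with irrelevant CD3 bispecific (C), and agonist with active bispecific (T). Match bispecific concentrations and re-stimulate equal viable numbers. A/V should reveal any agonist effect, so define a drop beyond replicate scatter before opening the T data. Then report 100 × (1 − T/C) for everyone, drawing no conclusion about killing from a null result where A/V was flagged.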